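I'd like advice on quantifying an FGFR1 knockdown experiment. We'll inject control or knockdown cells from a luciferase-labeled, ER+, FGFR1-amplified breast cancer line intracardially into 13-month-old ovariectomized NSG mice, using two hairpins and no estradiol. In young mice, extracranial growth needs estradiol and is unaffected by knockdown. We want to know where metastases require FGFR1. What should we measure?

Both of those dependencies were defined in a host you won't be using. What a cell requires can shift with its environment, so a site that was empty or uninformative before may be neither now. Following the young mice, you might ignore the body and wrongly call FGFR1 brain-specific. Using body signal to normalize the head could instead cancel a real effect.

Aged mice can support extracranial and brain metastases without estradiol, even with their ovaries removed, though we don't know why. In them, FGFR1 knockdown can also reduce or delay disease outside the brain.

Make head and body signal separate outcomes, each followed for several months. Expect substantial systemic burden in controls and set humane endpoints accordingly. Confirm the sites by blinded brain lesion counts and ex vivo organ examination, and state your conclusion for this host age only.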